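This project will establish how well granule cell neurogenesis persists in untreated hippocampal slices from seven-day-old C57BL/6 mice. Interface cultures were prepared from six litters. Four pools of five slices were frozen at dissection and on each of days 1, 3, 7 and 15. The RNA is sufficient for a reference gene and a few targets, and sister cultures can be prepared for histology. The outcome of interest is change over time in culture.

DCX will be the primary target, supported by Hes5. NeuroD1 will not serve as an endpoint, because its bulk level in culture can remain unchanged despite a roughly 90% loss of neuron production. We will report 100 × 2^−(ΔCt − mean ΔCt at dissection), defining ΔCt as target minus reference Ct. We anticipate about half of baseline on day 3 and 20–30% later, which understates the cellular decline. Since supporting evidence is limited, we will verify the trend with BrdU/Prox1 counts in sister cultures labeled from day 0 or day 7.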